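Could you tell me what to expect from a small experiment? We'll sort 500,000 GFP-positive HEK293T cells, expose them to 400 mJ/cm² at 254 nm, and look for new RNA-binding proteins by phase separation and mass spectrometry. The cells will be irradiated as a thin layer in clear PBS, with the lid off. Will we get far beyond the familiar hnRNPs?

People usually worry about shielding, but an uncovered thin layer in PBS lets the light through.

I'm more concerned that a scarce sample must pass through a reaction in which only the molecules that react are kept. If conversion is low, plentiful species still leave enough to detect, while rare ones vanish.

Even well-delivered UV probably joins just a small proportion of bound proteins to RNA. Expect mostly familiar, abundant binders, which could wrongly persuade you that there's nothing new to find.

For discovery at this scale, switch to 0.1% formaldehyde in PBS for 10 minutes, then quench for 5 minutes with 125 mM glycine. It recovers much more protein, yet remains RNase-dependent and leaves actin and histone H3 behind. Verify this on spare cells, with UV, uncrosslinked and no-RNase samples alongside, and don't assume that stronger fixation stays as clean. Some new hits may be indirect partners, so bring back the lamp to confirm direct binding.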